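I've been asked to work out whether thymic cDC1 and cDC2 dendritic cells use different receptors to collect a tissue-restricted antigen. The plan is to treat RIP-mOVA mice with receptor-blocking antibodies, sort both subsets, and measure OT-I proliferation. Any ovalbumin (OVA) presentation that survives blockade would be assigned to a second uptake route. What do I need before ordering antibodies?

Above all, I need Ova RT-qPCR on separately sorted cDC1, cDC2 and mature medullary epithelial cells. I'll include wells without reverse transcriptase, cells from nontransgenic littermates, and an epithelial marker to expose contamination.

My reason is that Ova RNA in RIP-mOVA turns up in multiple medullary antigen-presenting subsets, although it is supposed to stay in mature epithelium. Perhaps it is just antisense, which ordinary RT-qPCR cannot tell from coding RNA. But if either subset makes OVA, its presentation could survive any uptake blockade, and I'd be describing a second route that doesn't exist. Both subsets stimulate OT-I in this line, so a successful pilot coculture would reassure me of nothing.

If our colony shows signal only in mature epithelium, with clean controls, I can proceed. If either subset is positive beyond contamination, I'll try strand-specific RT-qPCR with an unprimed reverse transcription control, then sense-RNA in situ hybridization with cell markers. I can't count on those being decisive.

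The antibody order waits. If sense expression remains open, I'll propose RIP-OVAhi, whose dendritic cells lack detectable transcript, and frame the project around secreted antigen.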